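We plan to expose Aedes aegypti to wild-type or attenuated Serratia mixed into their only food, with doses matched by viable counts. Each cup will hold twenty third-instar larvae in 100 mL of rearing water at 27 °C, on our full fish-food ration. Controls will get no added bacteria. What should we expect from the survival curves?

Most people would ask about unequal doses, but your viable counts cover that. Less obviously, the treatment shares a route with the animals' sustenance, and an unmet need can distort an apparent bacterial effect. Fly larvae, for example, fail to avoid Erwinia on plain agar, probably because the bacteria lack nutrients for making repellents.

Among adult mosquitoes, the unmet need is water: when contaminated sugar is their only drink, they die sooner, and an attenuated strain can look unduly harmful. That depends on an animal living in air and relying on a feeder for moisture. Your larvae are immersed in water.

Expect better survival with the mutant if its attenuation holds at this stage, though I cannot predict how much. Run the cups as planned, count deaths daily and compare the curves with your controls.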